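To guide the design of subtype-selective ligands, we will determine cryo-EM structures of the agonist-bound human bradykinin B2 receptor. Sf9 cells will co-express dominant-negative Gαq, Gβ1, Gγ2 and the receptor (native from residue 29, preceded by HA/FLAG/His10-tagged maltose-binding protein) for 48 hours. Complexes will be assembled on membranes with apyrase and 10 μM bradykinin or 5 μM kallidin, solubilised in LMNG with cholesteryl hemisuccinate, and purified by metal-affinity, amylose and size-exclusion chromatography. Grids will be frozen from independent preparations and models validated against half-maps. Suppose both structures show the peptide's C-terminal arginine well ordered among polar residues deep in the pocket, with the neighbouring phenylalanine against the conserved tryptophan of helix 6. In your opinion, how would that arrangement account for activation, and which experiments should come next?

One thing to weigh is whether replacing the first 28 residues with maltose-binding protein distorts binding. To change your interpretation, it would have to rearrange contacts deep in the helical bundle. It sits on a flexible extracellular segment, the cysteine that tethers the N-terminus is retained, and both agonists give the same pose in Gq-coupled complexes, so that is unlikely.

I would read the arginine as an anchor whose guanidinium and terminal carboxylate position the phenylalanine against Trp6.48. Displacing that tryptophan would repack the nearby Phe6.44 and connector region, favouring outward movement of helix 6 and rearrangement of the DRY and NPxxY motifs to admit the Gαq α5 helix. Next, mutate the tryptophan and the arginine's polar partners in full-length receptor, measuring surface expression, binding and IP1 or calcium responses. Anchor mutations should mainly reduce affinity, whereas changing the tryptophan or the peptide's phenylalanine should affect efficacy. For selectivity, swap the differing pocket residues between B2 and B1 and compare bradykinin and kallidin with their des-Arg forms. Because B1 prefers peptides lacking that arginine, its subpocket is your best starting point for selective ligands.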